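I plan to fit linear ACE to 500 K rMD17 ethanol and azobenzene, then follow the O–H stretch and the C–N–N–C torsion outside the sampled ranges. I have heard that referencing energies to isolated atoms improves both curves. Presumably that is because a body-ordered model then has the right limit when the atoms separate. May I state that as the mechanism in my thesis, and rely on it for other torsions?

State the effect, but offer the mechanism only as a possibility. Mean-referenced ACE tests slightly better, yet its energy falls unphysically along the extrapolated azobenzene torsion. Atomic references qualitatively improve both curves.

Your explanation may fit the stretch, although any large offset might alter a regularized fit similarly. The torsion separates no atoms, and its improvement remains unexplained, so each new torsion needs its own DFT scan.

Fix your one-body terms to isolated-atom energies at matching DFT settings, fit the uncentered remainder together with forces, and accept the slightly larger test error.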